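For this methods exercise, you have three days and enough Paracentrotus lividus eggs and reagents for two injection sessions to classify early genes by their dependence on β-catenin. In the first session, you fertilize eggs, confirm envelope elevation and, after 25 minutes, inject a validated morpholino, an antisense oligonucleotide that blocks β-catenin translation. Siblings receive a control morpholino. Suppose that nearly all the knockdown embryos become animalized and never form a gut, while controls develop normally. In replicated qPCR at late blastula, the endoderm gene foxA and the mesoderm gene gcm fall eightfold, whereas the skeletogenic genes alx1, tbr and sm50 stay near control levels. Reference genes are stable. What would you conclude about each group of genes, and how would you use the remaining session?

Your result invites the reading that foxA and gcm need β-catenin while the skeletogenic genes do not. General toxicity or delay could lower the first pair, but normal control embryos, stable references and the characteristic animalization argue against that. Failed injections could preserve the second group, but nearly all embryos were affected, and an eightfold fall leaves little room for escapers.

The harder question is whether β-catenin was absent when each lineage needed it. A translation blocker leaves existing protein untouched, including anything stored in the egg or made in the 25 minutes after fertilization, when translation rises sharply. From my knowledge of sea urchins, β-catenin enters micromere nuclei around the sixteen-cell stage and activates pmar1, which releases the skeletogenic program from repression. That program soon runs largely on its own, whereas endoderm and other mesoderm need later or longer input. An early supply could therefore launch alx1, tbr and eventually sm50, yet run out before a gut is specified. The gutless phenotype cannot exclude this, and three genes sharing one upstream switch are not three independent tests.

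Repeating the same injection would reproduce that ambiguity, and raising the dose would not remove protein already made. Injecting before fertilization closes the translation window, but could still leave maternal protein. Messenger RNA encoding the cadherin cytoplasmic tail addresses that, because its product sequesters β-catenin whenever it was made.

I would confidently classify foxA and gcm as dependent, directly or indirectly, and leave the skeletogenic genes unclassified, although I expect they are dependent too. Use the remaining session to inject unfertilized eggs with the morpholino, alongside control siblings and siblings injected at 25 minutes. Give another group of unfertilized eggs the cadherin RNA if your reagents include it, then repeat the late blastula qPCR. If either early treatment lowers the skeletogenic genes, they have an early requirement that your first session missed. If they persist with morpholino alone, report them as insensitive to this knockdown, with their dependence still unresolved.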